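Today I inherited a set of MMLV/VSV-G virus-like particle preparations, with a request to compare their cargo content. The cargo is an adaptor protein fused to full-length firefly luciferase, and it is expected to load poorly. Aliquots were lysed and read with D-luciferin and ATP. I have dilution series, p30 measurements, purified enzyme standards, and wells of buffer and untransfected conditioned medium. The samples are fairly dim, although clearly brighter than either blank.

A scarce cargo in these particles makes me pause over the blanks. In a lytic HiBiT assay, MMLV/VSV-G particles can give signal with no tag present, and particle-free blanks fail to show it. There I would need matched untagged particles before believing a dim sample. The suggested cause is weak complementation of LgBiT by particle proteins, though that is unproven.

These samples, however, were read through intact firefly luciferase. The wells contain no LgBiT or HiBiT detection reagent, and Gag-Pol and VSV-G do not make light from D-luciferin. That background has no route into this measurement, so I will use the existing blanks and do the ordinary analysis.

1. I will check that conditioned medium reads close to buffer and that no dim sample sits beside a very bright standard, where stray light could matter.
2. I will subtract the mean buffer reading from samples and standards, accepting net signals greater than three standard deviations of the blank.
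3. I will keep the dilutions that respond proportionally and fall within the standard curve.
4. I will convert those readings to luciferase equivalents and multiply by their dilution factors. I will call them equivalents because the fusion may be more or less active than the purified enzyme.
5. I will divide each concentration by that preparation's p30 concentration, so that a high particle yield is not mistaken for better loading.
6. I will report these values with their replicate variation.

This tells us how much active cargo each preparation contains relative to capsid. If someone later asks whether the cargo is inside the particles, that will take protease protection or fractionation. For the comparison I was given, the data are sufficient and I can finish today.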